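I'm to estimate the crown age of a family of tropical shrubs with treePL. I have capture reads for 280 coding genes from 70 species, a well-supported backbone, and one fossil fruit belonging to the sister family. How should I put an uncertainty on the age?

Bootstrapping comes to mind, but every replicate would descend from one prepared dataset. Repeats can't register a choice they all inherit. In brain imaging, the network layer that best matches an auditory region can hold across listeners, yet change with the matching metric.

My inherited choices are assembly, alignment and filtering. They can probably alter the crown's depth relative to that distant fossil's node, so I could publish a falsely precise age on a perfectly good tree.

Processing alone can shift a treePL age by a third or more with the backbone intact. I'll align two ways, one codon-aware, and filter each at 15%, 50% and 80% of genes per sample, keeping the taxa that define both nodes. Each version gets fresh branch lengths, cross-validated smoothing and dated bootstraps under the same calibration. I'll headline their spread as a sensitivity range.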